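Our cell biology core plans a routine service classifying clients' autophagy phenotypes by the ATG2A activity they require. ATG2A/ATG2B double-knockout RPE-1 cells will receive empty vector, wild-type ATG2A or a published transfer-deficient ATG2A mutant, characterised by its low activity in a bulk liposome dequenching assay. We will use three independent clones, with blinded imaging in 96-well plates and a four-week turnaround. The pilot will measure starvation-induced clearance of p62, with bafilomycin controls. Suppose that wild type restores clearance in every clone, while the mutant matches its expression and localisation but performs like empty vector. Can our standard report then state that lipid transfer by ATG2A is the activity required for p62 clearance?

We start with what the pilot would establish. Rescue in three clones makes a clonal accident unlikely, bafilomycin ties p62 loss to lysosomal degradation, and blinding limits scoring bias. Matched expression and localisation argue against the mutant simply being absent or misplaced. We would have good evidence that clearance needs ATG2A and that these substitutions disable something essential.

To name that something, we depend on the dequenching assay. It registers fluorescence rising as labelled lipids become diluted. Transfer through ATG2A can do that, but so can hemifusion or fusion, and the rate also depends on how well the protein binds and tethers the liposomes. A mutant with an intact transfer channel but poor tethering could therefore read as transfer-deficient. Equally, substitutions that really block the channel could also distort the long protein and weaken its membrane or partner contacts. Low bulk activity does not distinguish these cases.

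Does normal localisation close the gap? We can recruit ATG2A to the right punctum through one end while the other fails to engage its membrane, or while its interaction with ATG9A is lost. Light microscopy would look the same, and p62 would persist in each case. More clones would only reproduce that ambiguity, because they all carry the same mutant.

Lipid transfer is a plausible explanation, given the protein's hydrophobic channel and the phagophore's need for lipid. But our service would be classifying phenotypes by the particular activity required, and we have no stated evidence that this reagent removes only that activity. Any misassignment would be repeated for every client.

So we should run the pilot but leave that claim out of the standard report. We can state that p62 clearance requires ATG2A and is not restored by the named mutant, which has low activity in a liposome dequenching assay. Before offering a transfer-specific category, we would need a one-off validation that the mutant loses transfer while retaining tethering and partner binding.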